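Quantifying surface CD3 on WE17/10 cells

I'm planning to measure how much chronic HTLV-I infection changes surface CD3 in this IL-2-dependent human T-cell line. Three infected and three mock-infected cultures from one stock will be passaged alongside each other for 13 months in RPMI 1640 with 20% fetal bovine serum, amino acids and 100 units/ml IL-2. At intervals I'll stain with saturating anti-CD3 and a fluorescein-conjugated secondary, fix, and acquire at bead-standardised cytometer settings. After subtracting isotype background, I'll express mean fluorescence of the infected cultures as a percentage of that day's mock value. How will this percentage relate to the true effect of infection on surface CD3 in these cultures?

The main thing to consider over 13 months is that a T-cell line can drift in CD3 expression without any virus. Here the mock cultures share the starting stock, medium, IL-2 and time in culture, so common drift is included in the denominator. Chance divergence of individual cultures will appear as spread among the three replicates. If infection favours the outgrowth of CD3-low cells, that is part of its effect on these cultures.

The measurement is also well matched. Saturating antibody makes fluorescence approximately proportional to surface CD3, isotype subtraction removes background, and beads keep the instrument comparable. Differences in secondary antibody brightness or fixation affect both groups that day and largely cancel in the ratio.

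Your percentage should therefore be a fair estimate of mean surface CD3 per cell relative to what it would have been without infection, with no substantial bias in either direction. A value of 30%, for example, would mean that infection had lowered it by about 70% at that time.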